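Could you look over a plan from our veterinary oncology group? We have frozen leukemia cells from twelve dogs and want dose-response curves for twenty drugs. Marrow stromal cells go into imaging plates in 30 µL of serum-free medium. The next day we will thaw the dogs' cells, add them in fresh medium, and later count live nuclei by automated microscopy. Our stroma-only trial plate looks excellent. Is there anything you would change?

Your counts come from software separating nuclei on a flat layer. Primary leukemia cells arriving in fresh medium can detach that layer into uncountable clumps, which stroma-only plates cannot reveal. Keep separate stromal dishes in your serum-free medium for three days. At thawing, centrifuge that medium and immediately suspend the leukemia cells in the undiluted supernatant. Gently add 15 µL onto the existing 30 µL. This should reduce detachment without evidently shifting drug responses. The evidence is limited and comes from human samples, so compare both media on several dogs, checking layers and curves.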